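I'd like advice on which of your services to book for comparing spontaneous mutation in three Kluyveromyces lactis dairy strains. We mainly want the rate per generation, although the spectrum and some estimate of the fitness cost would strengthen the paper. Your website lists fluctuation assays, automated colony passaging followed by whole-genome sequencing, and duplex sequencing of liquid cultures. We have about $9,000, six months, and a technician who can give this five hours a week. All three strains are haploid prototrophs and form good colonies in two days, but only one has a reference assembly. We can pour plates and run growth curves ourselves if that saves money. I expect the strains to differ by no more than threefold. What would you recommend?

Book automated colony passaging with whole-genome sequencing. It is the only option that gives rate, spectrum and fitness cost together, and it suits your technician's hours.

1. Get a quote for about 24 lines per strain, including long-read assemblies for the two strains lacking references, since uneven mapping could mimic a rate difference.

2. Freeze the ancestors and run 50 two-day transfers with random colony picking. That gives roughly 1,000 generations in 100 days, leaving time for analysis. Count cells per colony for each strain to establish the generations. Ask whether each colony can be suspended whole and mixed before streaking, since always picking the starved center or growing edge can itself select and skew the fitness estimate. The effect is uncertain in K. lactis, so if mixing is costly, just report where the pin samples.

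3. Sequence the ancestors and final lines to at least 30-fold coverage. If rates resemble those of Saccharomyces, expect around 50 mutations per strain, enough to resolve a twofold difference and outline the spectrum.

4. Pour the plates and run growth curves against the ancestors yourselves, on three separate days. With about two mutations per line, the fitness estimate will be rough.

If the quote exceeds $9,000, drop to 16 lines per strain before cutting transfers. Failing that, book fluctuation assays with 5-FOA and about 48 cultures per strain, after checking that each strain is sensitive. They give inexpensive rates within weeks, but only for the reporter genes. I would skip duplex sequencing, which is better for spectra than for rates per generation and leaves no lines to assay.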